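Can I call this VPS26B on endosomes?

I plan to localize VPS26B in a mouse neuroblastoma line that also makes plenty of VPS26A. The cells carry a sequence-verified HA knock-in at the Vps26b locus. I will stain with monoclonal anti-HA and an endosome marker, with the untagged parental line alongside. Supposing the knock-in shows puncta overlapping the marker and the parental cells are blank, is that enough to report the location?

Compare the knock-in and parental cells under identical conditions, just as you propose. If only the knock-in stains, the signal belongs to tagged VPS26B.

A related protein becomes a concern when the antibody is raised against the target itself, especially a conserved part. Serum raised against GGA3 in GGA3-null mice, for example, also binds GGA1 on denaturing blots, even though those mice make GGA1. With a reagent like that, you would measure each family member in your cells and require the staining to vanish in target-null cells that keep the others.

Your antibody recognizes HA, which VPS26A does not carry. The parental cells also contain VPS26A, so a blank parental coverslip already shows that it contributes no visible signal, however abundant it is. The usual procedure is enough.

1. Grow both lines to similar density, then fix, permeabilize and stain them together with the same antibody dilutions.

2. Include singly stained coverslips to confirm that the marker does not bleed into the HA channel, or the reverse, and use secondary antibodies that distinguish your two primaries.

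3. Choose settings that avoid saturation in the knock-in, and keep them for the parental line. Display both with the same contrast.

4. Use the parental images to define background. Select cells without looking at their overlap, then measure the fraction of HA puncta associated with the marker in single optical sections.

5. Repeat with independent cultures, and show the parental control in the figure.

Describe the protein as HA-tagged VPS26B expressed from its own locus, as you would for any knock-in. You need no paralog standards, serum adsorption or additional knockout to identify this signal. If the images come out as you suppose, report that tagged VPS26B localizes to endosomes.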